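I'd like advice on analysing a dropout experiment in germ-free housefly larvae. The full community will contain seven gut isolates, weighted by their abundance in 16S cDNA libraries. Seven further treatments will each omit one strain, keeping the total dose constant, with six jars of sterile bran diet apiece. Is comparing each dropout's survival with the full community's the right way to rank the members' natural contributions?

Every one of those contrasts leans on a single reference, whose composition is inferred from how much material each population makes. Output is the number of producers multiplied by output per producer. Reading it as number alone gives too much weight to the most productive.

In your libraries, that output is rRNA, so a ribosome-rich strain may swamp the full community. Removing it could then improve survival just by relieving the excess, and you would label a normal resident harmful. Members that began far too scarce could be removed with no effect and look dispensable. No choice of statistical test would repair that ranking.

I can't say this will happen in houseflies, since results differ among labs. In onion maggots, however, changing from DNA-based to RNA-based ratios can turn a supportive set of strains into one that gives lower survival than having no bacteria.

Build your reference from DNA, therefore. Sequence DNA and cDNA from the same replicate gut pools, at equal depth, to see how far they diverge. Express each member's DNA abundance as a fraction of the seven combined, adding members if this lifts the leader far above its surveyed range. Next, check survival and weight against natural-community and germ-free jars. If the full mixture performs like the natural one, go on to your dropout contrasts, with the jar as the replicate.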